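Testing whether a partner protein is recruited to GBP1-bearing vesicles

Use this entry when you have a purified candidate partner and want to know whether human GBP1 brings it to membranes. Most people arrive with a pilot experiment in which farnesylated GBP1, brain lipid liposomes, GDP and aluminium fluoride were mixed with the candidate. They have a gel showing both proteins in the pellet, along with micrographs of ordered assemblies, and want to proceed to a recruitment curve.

First establish that GBP1 is on the vesicles. It can also tuck its farnesyl groups into free polymers, which sediment without lipid and could carry a partner down with them.

1. Make the liposomes from brain polar lipid extract. This choice matters most, because Folch fraction I, although anionic, yields mainly free discs and stacks among bare vesicles. Adding 10% phosphatidylserine or 10% PI(4,5)P2 does not correct that. If Folch is required, add 25% cholesterol and include polar extract as the positive control.

2. Extrude to 100 nm and combine 0.5 mg/ml liposomes with 10 µM GBP1 in buffer containing magnesium. Prepare a second tube without liposomes to provide a polymer reference.

3. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, then leave for 10–15 minutes at room temperature. Avoid GTP, because the assembly it supports is transient.

4. Test binding by FRET, which reports closeness to the bilayer. Use Alexa Fluor 488 near GBP1's C-terminus and 0.5% rhodamine-PE in the lipid. Excite at 495 nm, subtract directly excited acceptor emission, and compare I590/(I590 + I520) before and after activation. A distinct rise indicates binding, while pelleting without one suggests polymers.

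5. Titrate GBP1 to the FRET plateau, expected near 10 µM on polar extract. Repeat for each mixture, since saturation may shift.

6. Dilute both reactions tenfold, stain them, and inspect vesicle edges and the gaps between them. Coats form a contour-following fringe of about 28 nm. Discs, about 59 nm wide with a hub and outer ring, can resemble small coated vesicles. Stacks, with stripes about 8 nm apart, can resemble tubules. Stain may alter these cryo-EM dimensions.

7. Begin partner measurements only when FRET and images both support a coat.

The lipid guidance has a narrow basis and results elsewhere are mixed, so validate each lot. Do not extend it to other GBPs or to bacterial surfaces.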